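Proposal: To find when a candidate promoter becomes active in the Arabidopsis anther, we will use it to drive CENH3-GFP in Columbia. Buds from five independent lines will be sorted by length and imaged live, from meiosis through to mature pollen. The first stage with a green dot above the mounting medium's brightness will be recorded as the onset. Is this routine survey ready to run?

Review: Not until we know what else shines in that channel. The survey follows living material through time against a reference containing none of it. A detector adds native light to label light, and when the native part changes, its history gets written into the label's. People following crosslinking in silk and tissue-matrix gels meet this when the matrix's own glow drops, possibly through oxidation, and masks the rise they want.

Your error would run the other way. Arabidopsis meiocytes, tetrads and young microspores can contain a green autofluorescent dot resembling a centromere, even without a transgene. An inactive promoter could thus appear to start in meiosis, then stop at the mid-uninucleate stage, when that dot disappears.

Not every lab finds the same, so image a nontransgenic bud series with identical settings. Call an onset only where nuclear dots clearly exceed what those plants show at the same stage. Include WOX2-driven CENH3-GFP as a positive control, and count it in late uninucleate microspores. By then the native dot should be gone, the reporter has appeared, and the single decondensed nucleus should usually show five centromeres.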